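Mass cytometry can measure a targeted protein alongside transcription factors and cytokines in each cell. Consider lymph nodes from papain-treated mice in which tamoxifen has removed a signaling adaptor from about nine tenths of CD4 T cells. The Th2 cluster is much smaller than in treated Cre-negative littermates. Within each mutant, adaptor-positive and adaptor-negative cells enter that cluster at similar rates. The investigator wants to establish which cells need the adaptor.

Equal entry into the cluster does not show that the adaptor is dispensable within a cell. Developing Th2 cells make IL-4, which raises GATA3 in their neighbors. When most cannot contribute, even intact cells may stall. Measuring more markers cannot reveal how those cells would have behaved with enough signal.

The deciding experiment is a mixed bone marrow chimera.

1. Give irradiated CD45.1 hosts equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow. With 90% deletion, this raises the expected intact fraction from 10% to 55%.
2. Allow at least eight weeks, induce deletion, and give papain.
3. Add both CD45 alleles to the panel. Select live single CD4 T cells, exclude host cells, and identify adaptor-negative mutant cells.
4. Confirm that control donor cells respond strongly, ideally against control-only chimeras.
5. Compare GATA3+ IL-4+ frequencies between donors with a paired test.

A deficit beside responding controls is intrinsic. Recovery of both donors suggests an environmental cause. Failure of both leaves the question open and calls for a smaller mutant share.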